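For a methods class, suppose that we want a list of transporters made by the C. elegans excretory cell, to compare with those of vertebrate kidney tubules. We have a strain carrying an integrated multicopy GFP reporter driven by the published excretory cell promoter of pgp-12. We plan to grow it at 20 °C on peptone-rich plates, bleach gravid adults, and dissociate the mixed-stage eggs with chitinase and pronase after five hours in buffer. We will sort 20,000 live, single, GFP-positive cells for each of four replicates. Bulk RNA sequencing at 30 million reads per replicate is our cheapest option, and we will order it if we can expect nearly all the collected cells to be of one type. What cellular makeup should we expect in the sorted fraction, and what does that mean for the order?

How rare is my target? A late embryo has one excretory cell among roughly 550, so I start at 1/550, or about 0.18%, if every embryo expresses GFP and all cell types survive equally.

Will every embryo be expressing? Assuming eggs inside adults are up to three hours old, five more hours makes them five to eight hours old. The excretory cell is born near the start of that window, and a transporter promoter must then switch on and its GFP mature. Many targets may still be dark.

Doesn't a published promoter guarantee specificity? Specificity in larvae or adults would not establish it in these embryos, and a multicopy array could be active in other cells. Integration prevents mosaic loss, but not ectopic expression. Live and singlet gates remove most dead cells and clumps, but would pass any other cell making GFP.

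How much background could I tolerate? For 90% purity, I can admit only one wrong cell per nine right ones. If I assume that a fifth of embryos yield a bright target, that allows 0.2/9, or one contaminant per 45 embryos. Even with perfect recovery, it allows only one per nine embryos. Meanwhile, each embryo has up to 20 autofluorescent gut cells. Careful gating could exclude those, but just one additional GFP-expressing cell per embryo would cap purity at half, given equal recovery.

Could replicates or depth rescue me? No, they would reproduce the same mixture, and gut transporters could pass for convincing kidney-like hits.

So what do I expect? I expect excretory cells mixed with a substantial share of other embryonic cells, possibly a majority. I am only moderately confident of that, and cannot give proportions, but I am confident that near purity is unestablished. I would hold the bulk order until microscopy of identically staged embryos and a pilot sort shows GFP confined to the excretory cell and nearly all collected cells carrying true GFP signal.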